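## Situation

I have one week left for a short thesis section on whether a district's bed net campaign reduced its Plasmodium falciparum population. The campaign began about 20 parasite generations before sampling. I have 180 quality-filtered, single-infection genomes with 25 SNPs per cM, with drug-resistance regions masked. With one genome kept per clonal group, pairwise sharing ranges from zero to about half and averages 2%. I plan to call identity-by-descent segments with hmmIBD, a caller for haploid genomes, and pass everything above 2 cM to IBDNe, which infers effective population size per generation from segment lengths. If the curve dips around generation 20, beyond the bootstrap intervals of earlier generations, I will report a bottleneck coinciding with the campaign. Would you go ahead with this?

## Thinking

The first question is whether generation 20 is visible at all. An ancestor that far back leaves segments averaging 2.5 cM, or about 60 of your SNPs. Roughly 45% exceed your cutoff, as do 20% from generation 40. Marker density is therefore reasonable, although dating will be blurry. Mixed infections and resistance sweeps could distort sharing, but you have dealt with both.

Removing clones, however, has left close relatives. Pairs sharing half their genomes are effectively siblings or parent and offspring, which a single local transmission chain can produce. You have about 16,000 pairs, sharing on average 30 cM of a roughly 1,500 cM genome. One sibling pair contributes 750 cM, so a hundred such pairs would supply about 15% of all sharing.

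Would they affect only the last few generations? Their long segments should mainly do so, but IBDNe fits one connected history. An excess at one age can force compensating swings at others, and any long tracts broken during calling will resemble older ancestry. The software's handling of relatives was designed for diploid humans, so I would not rely on it here, and limited experimental evidence suggests its curves can oscillate even when population size is steady. A false trough in the last few tens of generations is thus a real risk, though findings are mixed on whether close relatives cause one.

The bootstrap would not expose that trough, because it resamples chromosomes, and the same relatives and fitting bias affect all fourteen. The timing is also awkward. Nets introduced 20 generations ago should depress the population from then towards the present, whereas a dip centred there implies a decline before the campaign and recovery during it.

I am fairly sure your reporting rule is unsafe. Run the analysis with and without close relatives, pruning until no pair shares more than about a quarter, since pruning itself inflates recent size. Spend the remaining days passing constant-size simulations, matched for sample size, markers and average sharing, through the same pipeline. Report a decline compatible with the campaign only if it follows the start, survives pruning and exceeds the simulated dips. Otherwise, write that these data cannot resolve the effect.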